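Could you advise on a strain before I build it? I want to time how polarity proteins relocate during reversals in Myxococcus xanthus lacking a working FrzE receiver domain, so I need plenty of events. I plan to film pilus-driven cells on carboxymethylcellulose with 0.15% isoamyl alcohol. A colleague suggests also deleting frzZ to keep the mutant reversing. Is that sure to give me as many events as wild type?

Relocation times come from cells caught switching poles, so your yield depends on how often the Frz pathway triggers a switch. Your mutant has lost a brake. It reverses more than wild type under weak stimulation, but stops above about half your planned dose. Without a change, you would have almost nothing to time, and the domain would look like a required activator.

No, the deletion is not sure to give you that yield. Removing FrzZ, a positive regulator, restores high-dose reversals only partly. That fits excess signal disabling the switch, but does not prove it. Your timings would also describe a double mutant.

First compare your mutant, wild type and a pathway null at zero, about 0.04%, 0.075% and 0.15%. Confirm movement, and count direction changes accompanied by a FrzS-YFP pole switch. If you need high-dose events, delete frzZ, repeat the series with a frzZ-only control, and budget filming time from the rate you obtain. Otherwise, collect your timings at a low dose where both existing strains reverse.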